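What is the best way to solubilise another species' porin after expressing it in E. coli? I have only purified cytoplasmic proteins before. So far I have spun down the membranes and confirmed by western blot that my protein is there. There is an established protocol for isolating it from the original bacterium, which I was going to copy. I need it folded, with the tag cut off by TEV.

Most protocols strip the inner membrane with sarkosyl and then extract the pellet, but in E. coli that first step can leave your porin insoluble, even if it works in the original bacterium. This is easily mistaken for misfolding.

Try 5% Elugent or 1% SB3-14 straight on total membranes, alongside sarkosyl-treated samples, and blot equal shares of every fraction. Scale up whichever recovers well. The warning rests on little evidence, and sarkosyl is often fine. Check cleavage before committing, too, as TEV can be dead in SB3-14 yet active in Elugent.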